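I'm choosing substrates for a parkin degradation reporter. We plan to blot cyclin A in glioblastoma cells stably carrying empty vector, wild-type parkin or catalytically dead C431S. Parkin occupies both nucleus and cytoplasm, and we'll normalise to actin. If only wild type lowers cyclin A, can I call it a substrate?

Your inference needs one alteration to remove exactly one activity. Functions often share parts, so they fail together and the intended one gets all the credit. An influenza polymerase mutant made to stop binding RNA caps moves faster in the nucleus, but probably partly because it also loses a host partner.

Parkin's other job is repressing transcription. If that fails too, cyclin A recovers through renewed synthesis, and you could build your reporter around a protein that parkin never degrades.

C431S does impair cyclin mRNA repression, so separate the activities by location. Add an N-terminal nuclear export signal to intact parkin, confirm nuclear depletion, match wild-type expression, and measure mRNA alongside protein. Expect cyclin A to recover at both levels. Cyclin B protein should still fall without its transcript, making it the better candidate for a half-life test.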